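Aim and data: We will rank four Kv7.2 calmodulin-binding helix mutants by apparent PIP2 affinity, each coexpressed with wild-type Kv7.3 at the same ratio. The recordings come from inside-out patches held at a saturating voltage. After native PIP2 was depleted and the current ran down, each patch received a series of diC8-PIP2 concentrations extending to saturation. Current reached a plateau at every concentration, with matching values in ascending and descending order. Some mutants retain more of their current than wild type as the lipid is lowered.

Planned analysis: Resistance to PIP2 loss can misrank mutants when it is read from phosphatase-driven decay or receptor-driven inhibition, where slow exchange could pass for tight binding. Our currents settled at known concentrations from both directions, so exchange speed does not affect the comparison. We will therefore use the standard analysis. For each patch, we will fit I/Imax = C^n/(C^n + EC50^n), where C is diC8-PIP2 concentration and n is the Hill coefficient. Lower EC50 will mean higher apparent affinity, which includes gating effects. We will bootstrap across patches and leave unresolved pairs tied.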